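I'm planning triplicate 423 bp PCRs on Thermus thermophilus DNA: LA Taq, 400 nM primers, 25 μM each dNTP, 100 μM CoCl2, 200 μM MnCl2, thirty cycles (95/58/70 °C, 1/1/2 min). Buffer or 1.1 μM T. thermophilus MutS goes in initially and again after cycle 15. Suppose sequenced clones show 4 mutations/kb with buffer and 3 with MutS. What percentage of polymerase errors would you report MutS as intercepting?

MutS binds mismatches and can hinder their amplification, so the drop in mutations measures interception only if the polymerase makes errors equally often in both tubes. But MutS is also an ATPase that can hydrolyse dATP. Could it consume enough to matter? You have only 25 μM dATP against 1.1 μM protein, replenished halfway. Even at a rough, modest rate of one turnover per minute, it would use a pool's worth in about 25 minutes, and your annealing and extension steps total 90. Heat inactivation and falling substrate would slow that, but substantial depletion is plausible. Scarce dATP encourages misincorporation opposite template T, especially with manganese present, and only the MutS tubes would suffer it.

So I'd report a 25% net reduction in mutation frequency, but no interception percentage. MutS could be intercepting a larger share while causing extra errors itself. To separate those effects, measure dATP in mock-cycled reactions with and without MutS, then repeat both arms with enough dNTP, perhaps 400 μM each, confirming that the pool stays balanced.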